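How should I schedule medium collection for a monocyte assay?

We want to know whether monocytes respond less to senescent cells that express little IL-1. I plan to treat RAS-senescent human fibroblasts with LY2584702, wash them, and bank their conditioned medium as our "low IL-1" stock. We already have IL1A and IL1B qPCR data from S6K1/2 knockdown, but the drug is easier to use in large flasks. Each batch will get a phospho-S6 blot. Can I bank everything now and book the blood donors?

Best answer: Measure IL1A and IL1B after drug treatment before booking anyone, because your stock may be nearly ordinary senescent medium. In this model, LY2584702 suppresses phospho-S6 yet barely lowers those transcripts. Knocking down either kinase lowers cytokines with little change in phospho-S6, so the blot cannot qualify your batches.

Split independent inductions between drug and vehicle, planning for perhaps a 20% decrease (a working guess) and possibly none. Check secreted protein too. If you need a strong contrast, collect from knockdown cells. Otherwise, unchanged monocyte responses could simply mean that IL-1 hardly fell.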